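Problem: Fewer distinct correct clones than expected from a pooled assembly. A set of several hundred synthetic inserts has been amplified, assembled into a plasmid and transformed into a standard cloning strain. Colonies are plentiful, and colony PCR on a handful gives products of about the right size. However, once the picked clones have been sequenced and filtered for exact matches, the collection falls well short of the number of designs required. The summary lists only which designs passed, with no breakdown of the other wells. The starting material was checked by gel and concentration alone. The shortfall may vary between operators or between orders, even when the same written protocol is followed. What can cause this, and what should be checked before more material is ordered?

The likeliest causes are too few picks from an uneven pool and synthesis errors that colony PCR cannot see. Before reordering, classify every well from the existing reads as correct and new, correct but duplicate, mutated, chimeric, empty, mixed or failed.

1. Many duplicates indicate sampling limits or skew. Even a uniform, error-free pool yields only about 63% of designs from one pick per design, and 95% from three. Cloning can also skew a balanced pool, possibly through unequal insertion, few independent transformants or overgrowth. Pick more in batches while new designs are still appearing, but extra picks rarely recover badly depleted ones.
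2. Scattered deletions and substitutions suggest synthesis errors, which increase with length and vary between orders. Screen more clones or choose higher-fidelity synthesis.
3. Chimeras suggest overamplification, which often varies between operators. Repeat with fewer cycles, stopping before the plateau.
4. Empty vectors call for fresh backbone and a no-insert control. Mixed wells need restreaking.
5. Failed reads or systematic mismatches call for checking sequencing quality, references and trimming.
6. Consistently missing designs may contain assembly enzyme sites or be toxic. Recode them, or use a low-copy vector at 30 °C.

If duplicates dominate or the cause remains unclear, sequence the amplified pool and plasmids from scraped plates to locate the loss, since a gel shows neither accuracy nor representation. Forecast further picking from the plasmid frequencies, as amplicon frequencies give a best case. If cloning caused the loss, reclone with more transformants and short outgrowth. Once further picking yields little, order only the missing designs as individual fragments or a smaller pool.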